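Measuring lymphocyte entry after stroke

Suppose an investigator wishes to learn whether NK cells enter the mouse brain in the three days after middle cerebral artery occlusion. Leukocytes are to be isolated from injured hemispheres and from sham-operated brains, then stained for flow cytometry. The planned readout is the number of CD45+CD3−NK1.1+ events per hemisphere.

A quick analysis would treat any growth in this gate as proof of NK cell entry, although the gate does not even establish that its contents are lymphoid. In the spinal cord of symptomatic SOD1-G93A mice, at least one antibody panel shows NK1.1-positive microglia and other myeloid cells at higher frequency than in wildtype. The observation is not uniform across laboratories, and whether it extends to ischemic brain must be tested in the samples at hand.

Stain with a viability dye and Fc block, adding CX3CR1, F4/80, CD11b and either NKp46 or CD49b. Prepare NK1.1 fluorescence-minus-one and matched isotype tubes for background, and spleen as a positive control. Display the gated live singlets from stroke and sham brains against CD45, CX3CR1 and F4/80.

Where microglia (CD45-intermediate CX3CR1+) and CD45-high F4/80+ cells are scarce in both gates, they are not skewing the count. Where they are plentiful in either, try recounting without them. Avoid exclusion by CD11b alone, which also discards mature NK cells. Report an increase after stroke when it survives myeloid exclusion and the second NK marker agrees.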